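Glance at a map of DNA contacts and you might dismiss the rare encounters between chromosomes as noise. They are so numerous, however, that together they establish where chromosomes sit. Models built without them get the layout of the nucleus wrong.

Neuroscientists risk a similar mistake when they accept a rat brainstem cell as noradrenergic only if its electrical spike has the textbook notch. Many probable members of that class lack one. Each filter looks like quality control while deleting a particular kind of real observation.

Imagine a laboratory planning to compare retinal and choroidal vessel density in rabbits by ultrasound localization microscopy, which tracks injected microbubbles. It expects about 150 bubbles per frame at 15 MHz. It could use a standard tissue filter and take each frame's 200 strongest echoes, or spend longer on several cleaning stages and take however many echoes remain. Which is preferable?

The first option rejects by rank, unseen, and so burdens the faintest class. Retinal bubbles resemble the rare contacts and the smooth spikes. Competing with the bright choroid, they are probably squeezed out by clutter and noise, which would exaggerate the difference between layers. Although the evidence is limited, a cap above the expected count can erase the retina altogether.

Choose the second option, cleaning included, since simply lifting the cap lets in false localizations. Align the frames, filter by singular value decomposition, and add a high-pass near 50 Hz if tissue remains, lower for slow flow. Subtract the standard deviation of intensity in the vessel-free vitreous, then localize the two flow directions separately. Should any capped map lack a retina, rerun it uncapped before blaming the eye or the scanner.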